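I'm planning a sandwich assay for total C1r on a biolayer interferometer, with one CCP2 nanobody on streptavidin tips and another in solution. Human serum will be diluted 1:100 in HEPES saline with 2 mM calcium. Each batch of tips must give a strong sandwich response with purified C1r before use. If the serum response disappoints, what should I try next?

Most people would suspect that immobilisation had damaged the nanobody, but your acceptance test covers that. Look instead at the company your target keeps: it is alone in the control and part of a complex in the sample. A molecule surrounded by others can be plentiful and still offer a probe nowhere to land. HIV-1 capsids in nuclei stain faintly for this reason, because a layer of host protein keeps antibodies off until it is stripped away.

For you, the equivalent layer would be the rest of C1, in which calcium holds C1r with C1s and C1q. Your buffer favours that assembly, so you could underestimate C1r and discard a useful pair as insensitive.

In ELISA, CCP2 nanobodies can fail on 1:100 serum even though they bind purified C1r2/C1s2 tightly, probably because whole C1 masks their sites. I can only suspect the same on your tips, but I would test it before changing binders or relying on further dilution. Replace the calcium with 5 mM EDTA in samples, standards and baseline buffer. Compare immediate loading with an hour's preincubation at 4 °C, since your contact time may be short. Run serum and purified C1r in both the old and new buffers, and keep the EDTA if the improvement is specific to serum.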